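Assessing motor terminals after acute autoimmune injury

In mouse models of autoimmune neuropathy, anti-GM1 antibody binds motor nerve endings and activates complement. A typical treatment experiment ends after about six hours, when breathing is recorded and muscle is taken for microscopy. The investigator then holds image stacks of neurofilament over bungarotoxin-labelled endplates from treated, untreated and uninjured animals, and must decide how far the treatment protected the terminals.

The short interval between injury and collection governs the analysis. Within these hours, the terminal cytoskeleton can disintegrate while its remnants stay in position and stain well. Intensity, coverage and positive counts all credit those remnants as surviving axon, so protected and unprotected animals may look alike.

Preservation should instead be judged by form. Establish reference images from pilot injured and uninjured muscle. With treatment concealed, sample no fewer than 100 endplates per animal using only bungarotoxin, and trace each terminal through its stack. A normal terminal has distinct, connected branches. A fragmented one consists of isolated segments or puncta, and it is injured whatever its brightness. An absent one shows nothing above background.

Report all three proportions, and test the percentage normal, 100 × normal / all terminals classified, using one value per animal. Uninjured muscle should be almost entirely normal, and an independent blinded observer should agree.

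This practice rests on little published evidence, and some injuries do clear neurofilament, in which case signal is adequate. Repeat the pilot whenever antibody, strain, dose or timing changes.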